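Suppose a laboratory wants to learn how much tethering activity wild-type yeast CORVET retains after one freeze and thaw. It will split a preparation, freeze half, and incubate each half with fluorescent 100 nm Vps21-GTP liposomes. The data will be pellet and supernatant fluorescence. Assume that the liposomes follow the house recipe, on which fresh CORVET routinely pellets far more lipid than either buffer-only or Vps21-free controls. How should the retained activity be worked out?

Begin with what puts lipid in the pellet. Tethered liposomes form clusters that sediment readily, but some liposomes sediment unaided, and some may be brought down by protein without any Rab. The Rab-dependent part is what remains above those backgrounds.

That part depends on both the protein and the membrane. Yeast CORVET generally needs high PI3P and a suitable lipid background, so on an untried recipe borrowed from HOPS it can be near zero even when the complex is sound. In that situation one starts with 10 mol% PI3P in the full dilinoleoyl vacuole-mimicking mixture, which works although the reason is not settled.

Here, fresh CORVET already tethers strongly above both controls on the house lipids. The membrane therefore supports activity, and the ordinary calculation follows.

1. Make one batch of house liposomes for the entire comparison, so that the membrane is the same for both halves. Load one portion with Vps21 and leave another without it.

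2. Incubate equal concentrations of fresh and thawed CORVET under the usual conditions, in replicate. Give each its own buffer-only and Vps21-free controls.

3. Spin the tubes and read pellet fluorescence P and supernatant fluorescence S, correcting for any difference in volume. The pelleted fraction is F = P / (P + S). Dividing by the total removes small differences in lipid input.

4. For each half, let B be the higher of the two mean control fractions. Signal must exceed both controls to count, so the Rab-dependent signal is T = F − B.

5. Calculate R = T(thawed) / T(fresh). This is the share of tethering signal retained at that protein concentration. It need not equal the share of molecules still active, because pelleting can saturate.

Since both halves meet the same proven membrane, a reproducible drop points to the freezing treatment. Keep the house recipe and report R with its spread across replicates.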